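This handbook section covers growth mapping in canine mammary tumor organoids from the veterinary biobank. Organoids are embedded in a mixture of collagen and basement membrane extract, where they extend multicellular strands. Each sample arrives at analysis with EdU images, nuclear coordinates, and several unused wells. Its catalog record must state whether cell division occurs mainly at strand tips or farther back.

1. Stain for G2 (cytoplasmic cyclin B1, no phospho-histone H3) alongside EdU. Cells can replicate behind and advance during G2, so poorly labeled tips may divide most.
2. Plot G2/S by rank, because a tipward rise suggests drift. Two-color FUCCI merges these phases.
3. Fix immediately after 15- to 120-minute pulses. Drift places older, EdU-negative G2 cells ahead of labeled ones.
4. Film spare wells and count divisions per cell-hour by position before cataloging. Evidence across labs is mixed, and canine samples may differ.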